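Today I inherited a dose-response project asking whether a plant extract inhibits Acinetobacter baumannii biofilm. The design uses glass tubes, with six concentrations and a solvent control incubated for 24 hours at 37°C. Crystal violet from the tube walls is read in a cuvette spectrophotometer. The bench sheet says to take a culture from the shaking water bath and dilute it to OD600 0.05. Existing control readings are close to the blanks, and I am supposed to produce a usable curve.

I need a strong control before I can resolve six degrees of inhibition. Extra tubes would sharpen the averages but leave the range just as narrow. The fixed OD looks reassuring, yet it only sets how many cells go in. Their history comes with them, and this species makes much more biofilm on glass after a static starter than after a shaken one. Quorum sensing may prepare the cells to attach, though that has not been shown directly. The shaking bath is therefore the first thing I will change.

1. I will inoculate fresh colonies into low-salt LB, made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl.
2. I will leave these starters completely still at 37°C for about 24 hours, recording vessel, volume and age and keeping them constant.
3. I will mix at harvest, measure OD600, and dilute at once to 0.05 in fresh medium. For 40 mL, the starter volume in milliliters is 2 divided by the measured OD. There will be no intervening shaken culture.
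4. I will put equal volumes into matching glass tubes and incubate them for 24 hours at 37°C alongside sterile blanks.
5. I will empty and dry the tubes, stain for 20 minutes with 0.04% crystal violet, wash, dissolve the bound dye in 33% acetic acid, and read at 600 nm.

I cannot predict the gain for our strain in tubes. My first run will therefore omit the extract and compare three independent static starters with three shaken ones of the same age, all diluted alike. Dividing the blank-corrected static mean by the shaken equivalent gives the gain. I also need the scatter to be small beside the smallest inhibition of interest.

If that holds, each static starter will supply a full dose series and its own solvent control. I will keep the old shaken data out of the fit and describe the curve as inhibition of stained biomass, since it does not measure survival.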